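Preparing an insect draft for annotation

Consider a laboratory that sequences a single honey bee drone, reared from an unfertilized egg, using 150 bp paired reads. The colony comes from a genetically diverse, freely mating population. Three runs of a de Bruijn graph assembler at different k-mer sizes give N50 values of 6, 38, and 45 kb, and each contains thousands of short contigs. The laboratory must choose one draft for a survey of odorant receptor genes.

Most workers would take the most contiguous draft, check its completeness, and set aside the smallest contigs before annotation. Here that is the right procedure.

More caution is needed when short reads come from a diploid with roughly 1% heterozygosity or more. A shattered assembly can then grow by about half while losing real sequence, probably because alleles emerge as separate contigs. A length filter conceals the damage, so reads must be mapped back to look for unexpectedly low heterozygosity and depth.

A drone from an unfertilized egg, however, is haploid. Whatever the diversity of his population, he supplies one allele per locus, and the assembler has no second version to separate.

Begin with the 45 kb draft. Screen it for contaminants, confirm that its length is reasonable for the species, and check that its BUSCO completeness and read-pair consistency are at least as good as those of the runner-up. Then mask repeats and annotate with transcript and protein evidence. Curate the odorant receptors by hand, as is usual for genes in tandem arrays.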